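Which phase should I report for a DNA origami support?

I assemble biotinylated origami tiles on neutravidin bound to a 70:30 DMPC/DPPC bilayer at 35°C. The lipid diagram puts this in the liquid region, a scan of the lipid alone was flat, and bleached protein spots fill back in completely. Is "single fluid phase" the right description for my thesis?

Not yet. Neutravidin attachment may itself create gel nanodomains this near the melting range, and both your diagram and your scan omit it. Bleached spots still refill through the surrounding fluid.

Take 3 µm atomic force scans at 35°C before coupling and about an hour afterwards, looking for new islands. Then bleach equal spots on your surface and on matched, coated DMPC. Reproducibly longer half-times suggest obstacles, even with full recovery. Support for this effect is narrow, so scan the coated DMPC too, to check whether the protein simply clusters.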